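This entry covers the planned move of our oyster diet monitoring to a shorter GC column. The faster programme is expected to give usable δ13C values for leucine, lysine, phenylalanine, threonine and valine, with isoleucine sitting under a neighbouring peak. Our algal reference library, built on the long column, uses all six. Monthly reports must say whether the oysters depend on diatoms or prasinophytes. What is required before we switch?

1. Fit the library on six amino acids and on the five usable ones, subtracting each sample's mean over the respective panel. Separation on six doesn't guarantee separation on five.

2. Compare cross-validated diatom–prasinophyte errors, because overall accuracy can mask one confused pair. These groups overlap without isoleucine in one culture library, and if isoleucine supplies a difference the rest lack, better precision on the rest is unlikely to help.

3. Switch only if the pair stays distinct, since the classifier prints labels either way. Otherwise, keep the long column and measure all six.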